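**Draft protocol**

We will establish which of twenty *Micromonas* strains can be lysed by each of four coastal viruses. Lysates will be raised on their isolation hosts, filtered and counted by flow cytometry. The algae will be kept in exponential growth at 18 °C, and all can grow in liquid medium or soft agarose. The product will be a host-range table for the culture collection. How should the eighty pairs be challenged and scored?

**Comments**

The table will reduce each interaction to yes or no, and readers will take a no to mean that it cannot happen. Yet any one assay shows only what happens, and is visible, under its own conditions. Its omissions can be perfectly reproducible.

The tempting choice here is to score collapse in liquid. In the related alga *Ostreococcus*, lytic host range depends on format: soft agarose reveals lysis that liquid misses, particularly on less susceptible hosts, and occasionally the reverse holds. The cause is unknown, so for *Micromonas* this is only a suspicion. If it applies, a liquid screen would list real hosts as non-hosts. Agreement on the isolation hosts would not settle it, but the following comparison should.

1. Run every pair both ways, sharing lysate, starter culture, light and temperature.
2. Embed cells in 0.15% agarose, spot 3 µl of lysate in duplicate, and score at about seven days, provided that the lawns have grown.
3. Start liquid cultures near 10^6 cells and 10^7 particles per ml. Follow fluorescence relative to controls for about fifteen days, watching for slow declines or regrowth.
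4. Repeat conflicting pairs with diluted lysate, checking for individual plaques as evidence of propagation.
5. Tabulate plate and liquid results separately, with reproducible conflicts labelled assay-dependent and double negatives labelled "no detected lysis".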